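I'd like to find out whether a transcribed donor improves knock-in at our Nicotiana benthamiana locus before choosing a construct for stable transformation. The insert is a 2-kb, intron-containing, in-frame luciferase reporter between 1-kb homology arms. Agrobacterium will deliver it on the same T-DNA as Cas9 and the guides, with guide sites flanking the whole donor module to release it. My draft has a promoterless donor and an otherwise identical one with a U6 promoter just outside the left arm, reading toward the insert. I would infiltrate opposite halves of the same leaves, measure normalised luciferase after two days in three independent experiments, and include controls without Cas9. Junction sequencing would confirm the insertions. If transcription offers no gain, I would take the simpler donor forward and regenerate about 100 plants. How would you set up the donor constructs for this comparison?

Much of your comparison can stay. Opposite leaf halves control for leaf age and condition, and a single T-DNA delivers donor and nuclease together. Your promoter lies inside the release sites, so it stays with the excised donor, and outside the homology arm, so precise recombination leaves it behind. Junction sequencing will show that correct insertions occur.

What needs widening is the set of donors, since you would abandon transcription after trying one promoter position and direction. Nothing in the design predicts that this choice matters, but it has been found experimentally that it can. A forward U6 at the left end can match a promoterless donor even where a reverse U6 at the right end gives about four times the signal. Support for this is limited, and it is unclear whether position or direction is responsible, so both versions deserve a test. I would keep U6 despite its tendency to terminate at runs of thymidines, because a full-length transcript does not appear to be a requirement for a gain.

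Keep your two constructs and add an otherwise identical donor with U6 just beyond the right arm, pointing back through it. Place the guide sites around that entire module so that the promoter is released with it. Infiltrate each U6 version opposite the promoterless donor, and compare their normalised luciferase ratios after two days in your three experiments. Advance the strongest donor, and settle for the simpler one only if neither placement improves on it.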